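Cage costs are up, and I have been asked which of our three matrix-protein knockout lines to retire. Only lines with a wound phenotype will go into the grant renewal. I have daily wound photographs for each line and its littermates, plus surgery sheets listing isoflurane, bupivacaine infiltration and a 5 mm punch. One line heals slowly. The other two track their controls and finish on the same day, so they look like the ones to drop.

Ranking lines by their distance from controls is the normal way to choose, but it could make me discard a real phenotype. Bupivacaine in the wound site can hold back early healing for days, leaving wild types no faster than mutants. Giving it to everyone does not cancel that, and matching closure dates do not exclude it. I cannot call either gene dispensable until I have seen wounds made without it.

Before we retire anything, I need to do the following.

1. I will allocate each line and its wild types randomly to bupivacaine or saline, all run together. Every arm gets the same alternative analgesic, agreed with veterinary staff, since that may influence repair too.
2. I will calculate f(t) as the day's area over the starting area. Adding [f(t) + f(t+1)]/2 for successive days gives the area under the curve, and days 0–5 get their own analysis.
3. Counting mice as replicates, I will subtract the knockout-minus-wild-type gap under drug from the gap under saline and attach a confidence interval. I will size the groups for this interaction from pilot variance.
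4. I will see whether the drug delays wild types while shrinking the gap. Reports conflict and the support for masking is limited, so our own animals must settle this. These lines may truly heal normally.
5. I will measure each protein in our background and test another strain before making a general claim, because low expression could leave little to lose.
6. I will confirm any delay by treating paired knockout wounds with the missing protein or vehicle.

For now, I recommend keeping small colonies of both. Their entries will read, "No difference detected under local bupivacaine, which may mask one. Contribution unresolved."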